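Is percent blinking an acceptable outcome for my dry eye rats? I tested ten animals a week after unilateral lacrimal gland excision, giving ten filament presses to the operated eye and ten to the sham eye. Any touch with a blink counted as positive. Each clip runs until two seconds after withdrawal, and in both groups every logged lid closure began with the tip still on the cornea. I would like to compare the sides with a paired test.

Yes, go ahead. Counting any blink becomes misleading when eyes often blink just after the filament lifts. Early after gland excision, an eye can respond less during pressure but frequently on release, and pooling those events can make it appear hypersensitive. In your recordings, every closure began during contact, and the clips ran long enough to show any release blinks. Your count is therefore already a count of pressure responses, and rescoring would give the same numbers.

For each eye, calculate 100 × positive touches / valid touches. Keep touches in which the blink knocked the filament away, since those closures began under pressure. Subtract the sham percentage from the operated percentage within each rat, then run your paired test with the ten rats as the sample. Plot the pairs and give the average difference with its confidence interval.

The ordinary checks still apply. Sham eyes should respond about half the time, and equally long stretches without stimulation will show how much spontaneous blinking could contribute. State in your methods that all closures began during contact.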